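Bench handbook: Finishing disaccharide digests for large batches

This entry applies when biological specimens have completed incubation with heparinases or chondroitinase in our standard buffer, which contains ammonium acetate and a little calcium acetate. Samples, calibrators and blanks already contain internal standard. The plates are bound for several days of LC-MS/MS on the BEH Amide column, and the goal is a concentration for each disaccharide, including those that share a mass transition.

The detail that matters is that calcium is heading for a BEH Amide column. Even dilute calcium buffers reportedly bring a rapid loss of separation unless EDTA is added, and unresolved isomers can read high. Heating and ultrafiltration leave free calcium behind in the sample. Treat every well as follows.

1. Rinse a spare filter with water and acetonitrile and scan the washings. Peaks repeating every 44 Da reveal leached polymer.
2. Estimate calcium as buffer calcium + specimen calcium × specimen volume / digest volume. EDTA must exceed this plus magnesium.
3. When incubation ends, **add EDTA to 2.5 mM to protect the column**. Use digest volume × 2.5 / (stock mM − 2.5), which is 5.3 µL of 50 mM stock per 100 µL. Do not add it sooner, because the enzymes use calcium.
4. Seal and hold at 95 °C for 10 minutes to inactivate the enzymes.
5. Spin at about 3,400 × g for 5 minutes to pellet debris.
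6. Repeat that spin with the supernatant in a **30 kDa regenerated cellulose plate** to remove protein. Polyethersulfone and polypropylene plates can release PEG-like contaminants.
7. Combine filtrate and acetonitrile 1:1 in glass inserts to suit HILIC injection.
8. Inject processed, pooled matrix on a new column until separation settles. Fast gradients may need dozens of injections, whereas isocratic methods may need few.
9. Compare response with and without EDTA, ideally on a spare column. If suppression is substantial, divert EDTA to waste or lower it while preserving an excess.
10. Log a pooled control's retention, peak width and isomer resolution throughout, to catch drift.

The column benefit comes from a single laboratory's observation, with the mechanism unproven and the dose unoptimized. It is not established for other stationary phases. Qualification covers cerebrospinal fluid only, so plasma and urine each need validation.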